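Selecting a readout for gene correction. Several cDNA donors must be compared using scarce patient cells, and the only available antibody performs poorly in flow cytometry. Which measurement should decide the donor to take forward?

Let functional rescue decide, interpreted against each donor's integration rate, because RNA or a marker can look good without working protein. In particular, a marker with its own promoter shows only that the donor is present, and at some loci that promoter may suppress the cDNA beside it.

1. Shortlist donors in healthy cells or a relevant line, with the gene knocked out in either case.
2. Test the best two or three in patient cells with one small assay close to the defect, such as phosphoflow, cytokine release or enzyme activity. Include mock-edited patient and healthy controls, and use a submaximal stimulus to expose differences.
3. Measure integration by in-out ddPCR in the same samples, to separate poor editing from poor expression.

Take forward the donor that reproducibly comes closest to healthy function at achievable editing and good viability. If no functional assay exists, try the antibody in a capillary western, or use targeted mass spectrometry, with transgene RNA as support.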